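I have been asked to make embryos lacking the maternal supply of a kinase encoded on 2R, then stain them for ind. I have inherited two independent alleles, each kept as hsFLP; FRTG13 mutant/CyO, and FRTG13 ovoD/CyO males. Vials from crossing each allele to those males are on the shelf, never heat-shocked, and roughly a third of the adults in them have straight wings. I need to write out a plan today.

Most people would start with ovoD germline clones, since the selection does the sorting for them. Is there any reason I should not?

The arm makes me pause. The common 2R ovoD chromosome is lethal over grainyhead alleles, probably because the transgene disrupts grh, though that is an inference. When that happens, the intended mothers never appear, and one has to make clones over FRT GFP and pick dark embryos by hand. The warning would be an absence of non-balancer adults from an unshocked cross.

I already have that cross on the shelf. CyO homozygotes die, so mutant/ovoD should make up one of three surviving shares. That is what I have with both alleles. The incompatibility is absent, and GFP sorting would only add labor. I will use ovoD.

1. I will cross hsFLP; FRTG13 mutant/CyO virgins to the ovoD males, keeping the alleles separate.
2. I will heat-shock the larvae at 37°C for one to two hours on two consecutive days, leaving one vial of each cross untreated.
3. I will collect straight-winged virgins, which should be about a sixth of the adults.
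4. I will cage them with wild-type males, since the question concerns maternal loss alone.
5. I will mate the untreated sisters too. They should lay no eggs, which tells me that ovoD is blocking nonrecombinant germlines.
6. I will fix timed collections from the shocked mothers and stain for ind beside closely staged controls.
7. I will compare the alleles and record the full range of patterns. A defect seen with only one could come from a linked mutation.

I can start collecting virgins this afternoon, and there are no new stocks to order.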